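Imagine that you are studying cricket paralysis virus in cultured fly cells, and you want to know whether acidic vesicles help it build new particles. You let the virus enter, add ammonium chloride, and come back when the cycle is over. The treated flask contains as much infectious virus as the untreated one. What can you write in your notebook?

You can write that this schedule left yield unchanged. Being present during a stage does not mean a drug has tested it. The same concentration, delivered just as virus is multiplying fastest, can make production collapse. We don't know why, or for how many viruses.

So draw your growth curve first. Then stagger the first dose across flasks: right after entry, before the steep stretch, halfway up, at its end and afterward. Collect them together and divide each titer by its mock-treated control. Only uniformly normal yields, with neutralization verified, justify calling acidity dispensable.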